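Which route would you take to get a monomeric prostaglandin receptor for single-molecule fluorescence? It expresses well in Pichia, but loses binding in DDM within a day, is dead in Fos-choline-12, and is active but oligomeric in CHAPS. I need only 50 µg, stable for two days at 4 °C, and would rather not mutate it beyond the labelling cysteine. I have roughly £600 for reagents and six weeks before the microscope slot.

I'd try Fos-choline-14 to disperse the oligomers, with a little CHAPS to preserve binding, then move quickly into nanodiscs, since a bilayer offers the best chance of lasting two days. The blend may not suit your receptor, so test it early.

1. In week one, extract in 0.25% Fos-choline-14 with 0.1% CHAPS, then purify in 0.1% of each, with CHS at a tenth of the detergent weight. Keep Fos-choline-14 at least equal to CHAPS, or oligomers may return. Compare extraction in 1% LMNG with 0.1% CHS, using a reversible antagonist in both. Check SEC and saturation binding fresh and after 48 hours, since many monomers may be inactive. If LMNG gives stable, active monomers, use it at 0.005 to 0.01% and skip the discs.
2. In weeks two and three, purify about 0.5 mg to allow for losses. Label on the resin with a fivefold excess of maleimide dye at pH 7.2, without reducing agent.
3. Mix monomeric receptor, MSP1D1 and cholate-solubilised 3:2 POPC/POPG at about 1:40:2,400. Add Bio-Beads overnight at 4 °C, remove empty discs using a tag unique to the receptor, and run SEC.
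4. By week five, confirm two-day binding and count photobleaching steps, allowing for incomplete labelling, which makes dimers look monomeric.

If oligomers persist, extract in LMNG/CHS or briefly in DDM/CHS and reconstitute the same day. SMA extraction from membranes is the last fallback.

Your budget should stretch to dye, lipids and a little Fos-choline-14 and LMNG if you express the MSP yourself and borrow Bio-Beads. Label receptor lacking the added cysteine too, as native cysteines may react.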